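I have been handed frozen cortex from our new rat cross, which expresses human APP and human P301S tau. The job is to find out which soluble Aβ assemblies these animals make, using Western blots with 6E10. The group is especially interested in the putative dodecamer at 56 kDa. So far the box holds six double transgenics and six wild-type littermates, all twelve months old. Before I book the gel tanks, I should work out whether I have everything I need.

Brain from mice with mutant human tau and no human APP can give a 6E10 band near 55 kDa, possibly because the antibody binds tau. My wild-types lack both transgenes, so their blank lanes could not tell me which one produced a band.

Above all, then, I need cortex from our tau-only parent line, matched for age and extraction. I will run it beside the cross, APP-only tissue, wild-type and synthetic Aβ. One duplicate blot gets secondary alone, since IgG heavy chain runs nearby. Another gets a total human tau antibody, because a blank control only reassures me if it holds at least as much tau as my samples.

If the tau-only rats show the band, I will keep the corresponding signal out of my Aβ totals. I cannot subtract it, as tau levels may differ. I would then compare tau immunodepletion with mock depletion and try Aβ end-specific antibodies.

The warning rests on an unconfirmed observation in one mouse line. That extra lane will show whether it applies to our rats.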